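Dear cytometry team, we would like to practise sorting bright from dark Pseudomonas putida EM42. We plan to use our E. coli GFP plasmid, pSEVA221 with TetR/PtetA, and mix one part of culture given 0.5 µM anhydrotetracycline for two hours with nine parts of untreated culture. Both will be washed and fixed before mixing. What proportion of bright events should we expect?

Inducer carried into the mixture would be the usual concern, but fixed cells cannot respond to it. We are less sure of your dark population, which carries the fluorescent gene and depends on its staying shut. Genetic blocks often let output through, and a sensitive detector will see it. There is a reporter mouse whose gut vessels fluoresce without the enzyme supposedly required, for reasons nobody knows.

If your untreated cells glow, they will enter the bright gate, and you might blame the mixing or the sorter.

With this plasmid and lineage, be prepared for nearly all cells to be bright, rather than a tenth. The cassette switches properly in E. coli but can be virtually constitutive in P. putida. This too is unexplained, and experience with Tet designs varies between labs, so please check before booking. Bring unmixed induced and uninduced samples of both species, taken at zero, one and two hours, plus empty-vector cells so that we can locate true darkness. If your two P. putida peaks overlap well above that background, use the empty-vector strain as the dark nine parts.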